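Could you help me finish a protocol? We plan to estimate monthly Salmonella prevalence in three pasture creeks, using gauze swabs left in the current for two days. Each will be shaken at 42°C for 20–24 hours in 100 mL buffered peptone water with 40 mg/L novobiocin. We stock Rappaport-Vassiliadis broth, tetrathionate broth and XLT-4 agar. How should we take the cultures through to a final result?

Think about what a negative would mean if you simply ran both broths. You would have two treatments that are hard on living things, both judged by whether anything thrives. Such tests can agree for reasons unrelated to your question. Fly geneticists meet this when two ways of disabling a gene both produce sick flies, although flies inheriting a deletion are healthy. Possibly each method does its own incidental harm, and the results merely look alike.

Your equivalent of a sick fly is a plate without Salmonella. If both broths suppress the cells, you will understate prevalence, and a spell of poor recovery could pass for seasonal absence.

Both broths do miss some creek Salmonella that remains culturable in the pre-enrichment, possibly because life in water stresses it. So set up three routes on transfer day. Put 1 mL into 10 mL tetrathionate, put 0.1 mL into 10 mL Rappaport-Vassiliadis, and streak the pre-enrichment itself onto XLT-4. Plate the broths after 20–24 hours. Hold all plates at 37°C, read at 24 and 48 hours, and confirm purified suspects by PCR. Any confirmed isolate makes the swab positive, while "not detected" requires all three routes to fail.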